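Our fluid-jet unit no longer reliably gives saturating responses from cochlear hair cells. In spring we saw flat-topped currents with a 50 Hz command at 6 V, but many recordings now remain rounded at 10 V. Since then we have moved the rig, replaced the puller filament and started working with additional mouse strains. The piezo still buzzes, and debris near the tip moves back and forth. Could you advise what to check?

My best bet is that the new filament has changed your jet pipettes. The same program can now give a different tip and taper, and a narrower opening can deliver much less flow. Compare one with a spring pipette or photograph, and adjust the pull or break the tip back to your old diameter, typically 8 to 10 µm. Buzzing and moving debris show that the unit runs, but say little about its strength.

Next I'd suspect air or a leak introduced during the move, since even a small bubble absorbs much of a 50 Hz pressure wave. Refill the chamber and pipette with degassed solution, reseat the fittings and replace tired O-rings. Rebalance any reservoir so that debris neither drifts away nor gets sucked in with the command off. Also check the driver's gain and filter settings, and its output on a suitably rated oscilloscope probe.

The move may also have altered your aim. Bring the tip to about 5 to 10 µm from the bundle, at a shallow angle along its axis of symmetry, with no tectorial membrane in the way. The new strains become the main suspect only if your original strain still saturates, since stiffer or misoriented bundles can need more drive.

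To separate these in one session, use wild types of the original strain at the same age and cochlear position as in spring. Try 6 V with a correctly sized, well positioned tip, then repeat after refilling. Watch the bundle too, ideally with a fast camera at 50 Hz, because slow commands can hide a bubble. Weak movement points to delivery, whereas large movement with small, rounded currents suggests damaged bundles.

If movement stays weak despite normal driver output, borrow another jet head or replace the piezo disc, which can crack and still buzz. Meanwhile, don't report rounded responses as maximal currents. Once it works, photograph the tip and its position as your reference.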